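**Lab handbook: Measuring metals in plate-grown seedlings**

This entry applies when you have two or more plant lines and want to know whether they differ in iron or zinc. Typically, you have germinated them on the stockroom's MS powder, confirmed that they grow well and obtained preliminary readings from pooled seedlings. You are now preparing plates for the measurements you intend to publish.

1. Make your baseline MS from individual salts. Bought powder can include citrate (50 µM in one product), which the standard recipe omits and elemental analysis cannot detect.
2. Divide the batch and add citrate to 0, 50 and 100 µM, all at pH 5.7. This isolates an ingredient that can depress seedling iron and create zinc differences between lines.
3. Grow every line on each medium to the same age, because unequal responses do not cancel within a lot.
4. Test whether line-to-control ratios change with citrate, because the effect has been examined too narrowly to predict your lines.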